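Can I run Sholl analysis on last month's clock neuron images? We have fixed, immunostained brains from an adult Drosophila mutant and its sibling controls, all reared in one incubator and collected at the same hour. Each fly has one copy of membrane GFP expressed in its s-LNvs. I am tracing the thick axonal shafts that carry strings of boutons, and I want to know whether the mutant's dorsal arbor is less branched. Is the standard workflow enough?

Best answer: The structures you are tracing are thick, bouton-bearing shafts, and those survive fixation well enough for the standard workflow.

You would need a different preparation if you were counting the hairlike filopodia that extend from living s-LNv boutons. Fixation loses those without obviously damaging the arbor, which is why they are counted by native fluorescence immediately after dissection in saline. Your traces contain only the branching scaffold, so last month's images will serve.

Begin by hiding the genotypes in the filenames. Check the spatial calibration, and make sure that every stack includes the entire dorsal arbor. Reject damaged specimens by a rule chosen in advance.

Trace the shafts in three dimensions, applying one definition of a branch throughout. Put the Sholl centre where the dorsal projection first divides. Around it, place concentric shells at a constant spacing, for example 10 micrometres, until they extend past the furthest tip.

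Count how often the trace crosses each shell. Plot crossings against radius, and add them up to obtain a total for that arbor. Where both sides of a brain are usable, take their mean. Compare these totals between genotypes, giving the effect size and its uncertainty. Your sample size is the number of brains, since neighbouring shells are not independent observations.

Check also that dim staining has not made branches harder to follow in one genotype. Membrane-targeted GFP and rearing temperature may each affect remodelling, but you have matched both. If a shape difference becomes central to your paper, confirming it with a cytosolic reporter is worthwhile, and those brains can be fixed too.

Fewer crossings in the mutant would support a less extensive or less branched arbor. Counting branch points on the same traces will help you tell which.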